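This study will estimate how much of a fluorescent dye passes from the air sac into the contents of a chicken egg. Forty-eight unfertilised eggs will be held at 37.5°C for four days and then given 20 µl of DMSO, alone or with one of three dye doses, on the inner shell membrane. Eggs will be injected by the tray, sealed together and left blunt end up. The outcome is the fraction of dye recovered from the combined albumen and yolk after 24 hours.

Tray injection is a concern when eggs contain early embryos. At around day 4, the embryo floats beneath the air sac of an upright egg, and laboratory experience suggests that a few minutes there after DMSO dosing increases mortality. Such eggs should each be sealed and laid down immediately. The eggs here are unfertilised, so there is no embryo to injure and no survival outcome to distort. Tray injection and upright storage will go ahead as planned.

1. We will weigh and candle the eggs, mark the air sacs and exclude cracked shells before allocation.
2. We will randomise eggs to the four groups, representing each group equally on every tray.
3. We will record injection times and open the eggs in the same order, 24 hours later. Any membrane punctured during dosing will be reported and that egg excluded, since dye could bypass the barrier.
4. We will separate the contents from the shell and its membranes, homogenise them, record their volume and extract a measured portion.
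5. We will read fluorescence against standards added to blank egg homogenate and extracted in the same way. Vehicle eggs will supply the background reading.
6. We will calculate the fraction transferred as homogenate concentration multiplied by homogenate volume, divided by the mass of dye applied.
7. We will compare fractions among the three dye doses using a linear model with dose and tray as factors. Each egg will count as one observation. We will inspect residuals and report means with 95% confidence intervals, along with the number of readings below the quantification limit.

No adjustment for the wait before sealing is planned. Conclusions will concern transfer into unfertilised eggs held upright, as uptake by a living embryo would need its own measurement.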